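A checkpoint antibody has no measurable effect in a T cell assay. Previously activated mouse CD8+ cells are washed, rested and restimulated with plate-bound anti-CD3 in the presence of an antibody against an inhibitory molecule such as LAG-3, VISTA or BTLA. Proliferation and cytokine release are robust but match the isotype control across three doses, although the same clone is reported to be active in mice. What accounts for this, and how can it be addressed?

Most likely the inhibitory pathway isn't engaged, leaving nothing to block. Purified CD8 cultures supply little appropriately presented ligand, and strong anti-CD3 can override inhibition.

- Supply the ligand using antigen-presenting cells bearing MHC II for LAG-3 or HVEM for BTLA. For VISTA, try VISTA-expressing stimulators or co-coated VISTA-Fc.
- Titrate anti-CD3 from about 0.03 to 3 µg/mL and work near the half-maximal response.
- Stain for the target at restimulation, since resting can reduce expression. Repeated stimulation helps sustain LAG-3. Mouse CD8 cells can lose VISTA within a day in dilute culture, so if it's low, try resting and restimulating at 3 × 10⁶/mL or more.

First establish that ligand suppresses the response against a ligand-free control, then test for rescue with 10 µg/mL antibody. If suppression persists, the clone's activity in mice may depend on Fc receptors, agonism or other cell types, so try whole splenocytes, comparing intact and Fc-silent antibody.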